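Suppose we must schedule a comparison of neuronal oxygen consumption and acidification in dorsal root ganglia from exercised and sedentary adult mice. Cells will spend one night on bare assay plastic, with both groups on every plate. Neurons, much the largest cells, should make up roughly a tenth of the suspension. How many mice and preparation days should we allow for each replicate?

Variation between plates is the familiar concern, but both groups share every plate. The schedule depends more on the fact that the cells of interest are outnumbered by much smaller ones. In any summed measurement, a few large contributors can outweigh a crowd, so a sample that looks impure may give a nearly pure signal.

Judging these wells by cell number, we would book a purification step and pool extra mice to cover its losses. We might spend those animals removing a negligible signal, and lose large neurons too.

In overnight adult rat cultures with about 10% neurons, the other cells can add very little to either respiration or acidification, probably because of the size difference, and purification is then unnecessary. For mice this is only a suspicion, so schedule a pilot first.

Soon after plating, rinse sister wells repeatedly, adjusting the delay and number of rinses until staining shows that neurons leave and other cells remain. Assay these beside mixed wells the next day. For each readout, divide the washed rate by the mixed rate, then correct for non-neuronal cells lost in rinsing. If that share is too small to explain the exercise effect sought, base the animal numbers and calendar on unpurified yields. Otherwise, budget for enrichment.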